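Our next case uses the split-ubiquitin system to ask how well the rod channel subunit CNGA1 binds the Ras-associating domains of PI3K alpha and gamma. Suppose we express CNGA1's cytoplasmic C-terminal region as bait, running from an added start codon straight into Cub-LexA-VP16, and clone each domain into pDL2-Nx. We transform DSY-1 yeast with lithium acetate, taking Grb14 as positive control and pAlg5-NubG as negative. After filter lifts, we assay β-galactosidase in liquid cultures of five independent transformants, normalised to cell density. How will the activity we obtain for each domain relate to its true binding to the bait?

We notice first that our bait has no membrane anchor. The assay depends on holding LexA-VP16 outside the nucleus until ubiquitin reassembles and proteases release it. CNGA1's transmembrane segments normally provide such a tether, but we have left them all out and added nothing in their place. We should therefore expect a soluble fusion that can enter the nucleus uncleaved and switch on lacZ without any prey.

Both PI3K domains will probably give substantial activity, but so will pAlg5-NubG, and Grb14 will look positive whether or not it binds. Any signal from real binding will sit on a background governed by bait expression and nuclear entry. Five transformants and normalisation to cell density will only measure that background more precisely, so the activities cannot reliably establish binding or rank alpha against gamma.

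We should rebuild the bait with an N-terminal anchor such as Ost4, or use full-length CNGA1. Once it is quiet with pAlg5-NubG and active with Grb14, we can compare the two domains at similar expression levels.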